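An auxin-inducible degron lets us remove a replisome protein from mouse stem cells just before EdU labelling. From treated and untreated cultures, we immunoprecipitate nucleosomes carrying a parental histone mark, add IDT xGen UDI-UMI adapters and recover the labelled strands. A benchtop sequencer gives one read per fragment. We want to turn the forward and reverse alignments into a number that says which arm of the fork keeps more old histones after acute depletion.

Begin with a fork travelling rightwards from an initiation zone. DNA grows from 5′ to 3′, so its new leading strand is the forward genomic strand. If a fraction p of the marked nucleosomes sits on that arm, the nascent forward share is p and the reverse share is 1 − p. Their difference, 2p − 1, is positive for leading bias.

Next comes the readout. A single-end read is read 1, which with these adapters is reported to represent the nascent strand's complement. Reverse-mapping signal R is therefore proportional to p, and forward-mapping signal F to 1 − p. It follows that

**2p − 1 = (R − F)/(R + F).**

Use this score on unswapped counts. Leftward forks reverse the relationship, so leading bias appears negative to the zone's left. Generic adapter geometry would suggest F − R as the numerator, yielding 1 − 2p and blaming the wrong arm.

The readout step comes from a manufacturer's statement relayed in a methods note, without a mechanism. Test it by treating MCM2-2A H4K20me2 identically. That sample must give p above one half, or your sign needs reversing.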